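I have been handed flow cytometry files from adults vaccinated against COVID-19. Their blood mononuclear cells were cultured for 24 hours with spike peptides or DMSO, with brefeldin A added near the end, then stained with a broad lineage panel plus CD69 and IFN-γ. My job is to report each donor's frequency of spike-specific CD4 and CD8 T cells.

The culture time is what decides my gating. A full day lets IFN-γ from true responders activate mucosal-associated invariant T (MAIT), γδ and NK cells, which can end up as most of the producers. A CD3 gate removes only the NK cells, and most MAIT cells would land among my CD8 cells.

Could the DMSO well correct for them? It cannot, because it has no peptide response to set them off. Requiring CD69 will not help either, since bystanders raise it too.

So I will take live, single CD3+ lymphocytes, remove TCRγδ+ cells, and remove cells that are both Vα7.2+ and CD161-high. Only then will I gate CD4 and CD8, calculate the IFN-γ+ percentage of each remaining population, and subtract the identically gated DMSO value.

I should compare each donor with and without these exclusions. I also want similar MAIT frequencies in paired wells, because cells that lose their markers could slip through. If the panel lacks those markers, I will ask for a repeat at about eight hours, before bystanders contribute much.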